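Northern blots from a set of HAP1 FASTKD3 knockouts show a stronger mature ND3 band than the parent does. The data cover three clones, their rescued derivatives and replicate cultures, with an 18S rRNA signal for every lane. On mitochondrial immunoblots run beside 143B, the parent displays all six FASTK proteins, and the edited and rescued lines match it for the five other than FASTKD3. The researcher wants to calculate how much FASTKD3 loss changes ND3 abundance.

The calculation follows from how a band is produced, provided the cells differ in the way their labels say. That condition can fail in HAP1, where some stocks express no FASTKD2. Its deletion would then remove nothing, and a relative's deletion would leave two gaps. Reports are mixed, so each lab should check its own parent against a positive line and its clones for relatives that rise or fall. Here the immunoblots show every member present at the start and only FASTKD3 lost. The usual fold change is therefore appropriate.

1. Within the detector's linear range, a band's signal is background plus a term proportional to RNA abundance and the amount loaded. Subtract local background from each ND3 and 18S band.

2. Both corrected signals scale with loading, so division cancels it. For each lane, calculate N = ND3 signal / 18S signal.

3. N still contains a factor set by the probes and exposures. Lanes on the same membrane share that factor, so calculate F = N(knockout) / N(parent) within each membrane. An F of 2 means twice as much ND3 RNA relative to 18S.

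4. Errors in such ratios tend to be multiplicative. Average log2(F) across independent cultures for each clone, calculate a confidence interval, and convert back to fold change.

5. A change caused by the deletion should recur across clones and reverse when the gene returns. Calculate R = N(rescue) / N(parent) in the same way, and look for R near 1.

If F is consistently above 1 and rescue brings it back, report that losing FASTKD3 raises mature ND3 RNA by that factor. This is a straightforward single-knockout result. It describes RNA abundance, and any claim about ND3 synthesis would require a translation measurement.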